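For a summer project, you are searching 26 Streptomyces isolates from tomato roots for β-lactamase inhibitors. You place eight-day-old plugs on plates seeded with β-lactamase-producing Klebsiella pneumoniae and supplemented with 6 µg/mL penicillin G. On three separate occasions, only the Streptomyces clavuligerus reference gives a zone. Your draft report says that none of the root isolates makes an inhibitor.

Question 1. Do the reference zone and the three repeats justify that sentence?

They do not. They show that the plates reliably detect a strong clavulanic acid producer. A weaker producer can be blank every time, probably because the enzyme it leaves active is enough to dispose of a small amount of penicillin. With ten times as much penicillin, that same partial inhibition can leave the lawn unprotected.

Question 2. What should you run before calling any isolate negative?

Retest all 26 side by side at 0, 6 and 60 µg/mL penicillin G. To 100 mL portions of agar, add 0, 10 or 100 µL of a 60 mg/mL stock. Use soy agar plugs from days 7–8, ideally with younger and older ones, because activity can come and go.

Make sure that sterile plugs cause no clearing and that the lawn is confluent at the top dose. If it is patchy, or you switch indicators, titrate and use the most penicillin that allows even growth. There is little evidence that 60 is the best value, so check sensitivity with a weak producer if you can obtain one.

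Question 3. How would you interpret and confirm the new readings?

Look at the penicillin-free plate first. A zone there signals an antibiotic, which may obscure an accompanying inhibitor. If that plate is blank, zones at 6 and 60 identify a candidate, while a zone at 60 alone points to a weaker or less plentiful inhibitor. Report three blanks as "not detected," giving the medium, culture age and doses.

Extract hits with methanol, since ethyl acetate can miss polar inhibitors. Test whether the extracts stop cell-free indicator extract from hydrolyzing nitrocefin, and include a solvent control. Claim clavulanic acid only after HPLC of imidazole-derivatized aqueous extracts, because strains lacking it can give zones even at 6 µg/mL.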